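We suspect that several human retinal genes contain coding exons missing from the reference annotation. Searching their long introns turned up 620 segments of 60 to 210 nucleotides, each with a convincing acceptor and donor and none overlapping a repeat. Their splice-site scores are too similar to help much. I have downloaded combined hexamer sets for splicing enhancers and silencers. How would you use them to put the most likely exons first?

The usual first move is to sort by motif density inside each segment. That promotes ordinary pieces of enhancer-rich, silencer-poor introns and buries real exons in less favorable surroundings. You will separate them better by asking how far each segment departs from its own background, especially in silencers.

Work on the sense strand and drop the segment's outer 3 nucleotides at both ends. For background, step past 20 nucleotides upstream and 6 downstream to avoid splice signals, then take the next 100 in each direction. Scan the pieces individually, counting any covered position once. Call the segment's covered fraction De and the combined flanks' fraction Di. For each hexamer set, the score is (De − Di) / max(De, Di), with zero assigned if nothing matches.

Begin with candidates above +0.14 for enhancers and below −0.22 for silencers, and tune those thresholds by cross-validation on known exons and repeat-free pseudo-exons. Keep the remainder on file, since a rarely included retinal exon may show only modest contrast.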